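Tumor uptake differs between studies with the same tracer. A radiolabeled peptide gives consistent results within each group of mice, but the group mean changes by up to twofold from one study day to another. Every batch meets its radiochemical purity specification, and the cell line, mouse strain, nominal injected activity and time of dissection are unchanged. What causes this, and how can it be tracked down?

The likeliest cause is a different injected peptide mass on each day. At fixed activity, the mass depends on molar activity, which changes with the batch and with decay. Injecting one half-life later means giving twice the peptide, which can partly saturate tumor receptors while purity remains perfect.

Start with existing records, plotting tumor uptake against pmol injected, tumor weight and days since implantation. Then work through the candidates in this order:

1. Peptide mass is implicated if uptake falls as the dose rises, especially if receptor-positive normal organs follow. Look for a peak too: with some tracers, too little peptide also lowers tumor uptake, probably because binding sites elsewhere capture the tracer. Include all the precursor unless it was separated by HPLC. Fix it by topping up every batch with unlabeled peptide to the same modest dose, chosen by biodistribution, since the lowest is not always best.
2. Tumor biology is likelier if normal organs stay constant. Size, necrosis and passage all affect uptake, so implant from one frozen bank and study within a set size range.
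3. Measurement error is suggested when all tissues shift by the same factor. Check calibrator settings, decay correction, syringe residuals and counter dead time, and count a diluted injection standard with every study.
4. Tracer deterioration after release often shows as altered blood, liver or bone uptake. Run radio-HPLC and a colloid check on leftover injectate, and add ascorbate if you find radiolysis.
5. Animal handling can change perfusion and clearance, usually shifting blood and kidney values too. Standardize anesthesia, warming and time of day.

If the records don't settle it, randomize one tumor cohort into two groups of four or five. Give both the same batch, adjusted to the lowest and highest peptide masses used previously. If those are far apart, add a middle group so that you don't miss a peak. Reproducing the twofold gap confirms a mass effect. Otherwise, compare two batches at matched mass in one cohort, where agreement points toward the tumors or handling.

From now on, freeze a piece of each tumor, so that you can check receptor expression when a study day looks odd.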